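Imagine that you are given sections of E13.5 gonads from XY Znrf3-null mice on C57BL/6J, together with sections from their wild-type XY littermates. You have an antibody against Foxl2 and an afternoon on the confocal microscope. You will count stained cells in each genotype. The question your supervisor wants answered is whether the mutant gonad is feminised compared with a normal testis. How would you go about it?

Some of you will remember that Foxl2 counts in this mutant can mislead. Its supporting-like cells, the Pax8-expressing cells usually found near the rete, are greatly expanded and make more Foxl2 than they do in a normal testis. If you call all the stained cells granulosa cells, you risk exaggerating granulosa differentiation. When granulosa numbers are the goal, you therefore check how many counted cells carry Pax8, even faintly.

Now look at what your supervisor asked. The question is whether the gonad is feminised. A granulosa cell in an XY gonad is evidence of that, and so is a supporting-like cell that has turned up Foxl2. Whichever of the two you are looking at, the answer is the same. Foxl2 staining against a matched XY control is enough, so we go ahead in the ordinary way.

First, confirm the genotypes and check that the embryos are at the same developmental stage. Using littermates has already matched the strain.

Second, choose sections at comparable levels through each gonad. Stain both genotypes together for Foxl2, with a nuclear counterstain, and include a section without primary antibody to show the background.

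Third, image everything with the same settings. Fix one threshold for a positive nucleus, and have the files coded so that you score them without knowing the genotype.

Fourth, count the positive nuclei within the gonad and divide by the total number of gonadal nuclei. Combine the sections to give one value per embryo, because the embryo is your independent replicate.

Fifth, compare the mutant values with the wild-type XY values, and label the axis as the percentage of Foxl2-positive cells, which is exactly what you measured.

You need no extra probe for any of this. If the mutants show clearly more Foxl2-positive cells than their XY littermates, conclude that their gonads are feminised.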